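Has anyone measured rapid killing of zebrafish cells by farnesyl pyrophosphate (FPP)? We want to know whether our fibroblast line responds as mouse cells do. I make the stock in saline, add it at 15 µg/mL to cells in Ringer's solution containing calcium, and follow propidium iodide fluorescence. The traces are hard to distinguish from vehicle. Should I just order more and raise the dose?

Try changing when the calcium arrives. Although FPP needs it to kill, the calcium in Ringer's can precipitate the lipid, however you prepare the stock. Rinse the cells into calcium-free saline with your dye, apply FPP for 10 minutes, then bring CaCl₂ to 2 mM and record immediately. Mouse P815 cells respond near 10 µg/mL in this format, versus 30 or more with calcium already present. Fish cells may differ, so titrate from 6 to 30 µg/mL initially. The explanation isn't proven, so compare calcium-first and calcium-last wells in one buffer.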